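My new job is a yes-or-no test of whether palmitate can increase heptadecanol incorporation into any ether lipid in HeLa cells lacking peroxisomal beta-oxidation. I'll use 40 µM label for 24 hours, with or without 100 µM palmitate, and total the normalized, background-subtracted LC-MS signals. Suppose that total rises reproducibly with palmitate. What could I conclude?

I'd be lumping together products that may react differently, and inert or opposing ones can hide a real change. That probably will happen to some degree. In these mutants palmitate nearly restores labeling of ether phosphatidylethanolamine while ether phosphatidylcholine stays flat, so the total understates the responsive class's fold recovery.

That would matter if I needed the size of the rescue, or were interpreting a null. But I'm asked only whether anything increases, and a sum can't rise unless at least one of its terms does. I'm also comparing the mutant with itself, so no shifting wild-type reference is involved.

I'll use the total as planned. If it rises reproducibly, the answer is yes.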